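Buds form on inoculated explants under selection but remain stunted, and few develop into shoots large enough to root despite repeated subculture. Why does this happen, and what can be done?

The likeliest cause is that the buds are staying too long on induction medium, since the high cytokinin that initiates them also suppresses elongation, particularly with thidiazuron. Once buds appear, cut cytokinin five- to tenfold or switch to low zeatin, and try 0.5 to 1 mg/L GA3. Trim away callus and old explant tissue, keep buds in small clumps, and transfer every two weeks.

Three other causes are worth considering:

- The buds may be escapes or chimeras that stall as they grow away from protective transformed tissue. Check a dozen by reporter or PCR, and if most are negative, select earlier and keep cut surfaces against the medium.
- Antibiotics may be inhibiting real transformants. Halve the selective agent during elongation, and try timentin if you use cefotaxime.
- Ethylene or humidity may be building up, especially if buds are yellow or glassy. Use vented vessels and firmer agar, and test 2 to 5 mg/L silver nitrate.

The quickest check is to take uninoculated explants through the same media without antibiotics. If those stall too, work on hormones and ventilation. If they elongate, look at escapes and antibiotics.

Confirmed transgenic shoots that remain short can often be micrografted onto seedlings. For those that do lengthen, drop GA3 before rooting, as it can inhibit root formation.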